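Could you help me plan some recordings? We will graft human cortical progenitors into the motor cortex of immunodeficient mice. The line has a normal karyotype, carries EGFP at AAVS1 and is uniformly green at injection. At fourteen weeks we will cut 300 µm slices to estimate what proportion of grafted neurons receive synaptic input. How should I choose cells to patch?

Your label is verified at injection, but you will need it months later, in cells that have changed identity. A label's coverage can shift with time and cell type, and any group it misses loses its place in the results. Tracing in developing mouse cortex shows the danger: small injections into descending pathways miss the earliest-born neurons, so treating unlabelled cells as another class can reverse the apparent birth order.

In your graft, the overlooked group may be the most developed one. EGFP can be silenced as human progenitors become neurons, even at AAVS1. If silencing follows maturation, which is plausible but thinly documented, patching only green cells will understate maturity and input.

Use fluorescence to find the graft, then patch bright, dim and dark cells within it. Fill each with a red dye and stain afterward for human nuclear antigen and a neuronal marker. Separately, pick human neurons in sections with the green channel hidden, then score what fraction would have been visible at the rig. Use native fluorescence calibrated against live slices. For each animal, weight the input rates of visible and invisible neurons by their shares of the graft.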